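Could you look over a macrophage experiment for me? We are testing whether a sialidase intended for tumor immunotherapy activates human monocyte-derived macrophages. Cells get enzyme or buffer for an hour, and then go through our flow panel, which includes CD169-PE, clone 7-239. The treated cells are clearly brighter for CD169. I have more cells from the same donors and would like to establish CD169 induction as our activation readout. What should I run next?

First find out whether anything was induced. CD169 binds sialic acids on its own cell, and these can hide it even from a nanomolar antibody such as 7-239. Removing them can brighten staining with no added receptor.

Repeat the enzyme and buffer treatments, confirming that the enzyme reduces MAL-II lectin staining. The essential addition is clone 7D2, which responds little to this masking and tracks abundance better. Titrate both clones on both groups, and stain in separate tubes so that they cannot interfere with each other.

For each clone, subtract background and divide the treated median fluorescence by the buffer median. Then divide the 7-239 ratio by the 7D2 ratio. A value reproducibly above one, with 7D2 nearly steady, means that existing CD169 became more accessible and should not be scored as induction. If both clones climb substantially, test abundance by surface biotinylation and immunoblotting.

Evidence for this clone difference is limited to an engineered cell line, so use these paired stains to establish whether it holds in your macrophages.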